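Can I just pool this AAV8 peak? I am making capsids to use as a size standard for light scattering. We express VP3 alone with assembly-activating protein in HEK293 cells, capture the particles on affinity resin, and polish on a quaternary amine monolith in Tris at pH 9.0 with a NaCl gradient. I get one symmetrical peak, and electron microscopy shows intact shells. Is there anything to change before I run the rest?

The usual practice is to pool the peak and trim its edges, which can miss a population hidden underneath. In ordinary AAV8 vectors, capsids exposing the VP1-unique region largely overlap the main peak unless magnesium is supplied, with 10 mM MgCl₂ resolving them. That matters when you want maximum transduction per genome.

Your particles contain only VP3, however, so they have no such region to expose. Keep your buffers, pool the center of the peak and neutralize promptly. Then check for aggregates, as you would for any size standard.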